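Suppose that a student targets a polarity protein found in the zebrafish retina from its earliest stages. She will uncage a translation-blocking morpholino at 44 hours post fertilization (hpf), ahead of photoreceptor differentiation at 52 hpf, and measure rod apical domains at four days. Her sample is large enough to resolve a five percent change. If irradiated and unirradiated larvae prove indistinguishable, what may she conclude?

A negative result usually raises doubts about statistical power, but her sample would reveal any substantial shortening.

The weakness lies in treating the end of production as the moment of removal. A cell's reserves can carry it through a critical period well after replenishment stops. Here the morpholino has just eight hours to be released and bind, and for the accumulated protein to decay. The rods probably begin differentiating with enough left, so an essential protein could appear irrelevant. She may conclude only that uncaging at 44 hpf has no detectable effect.

With photoreceptor polarity proteins, even a ten-hour interval is too brief, and the lead should approach a full day. She should repeat the experiment with irradiation at about 30 hpf, adding groups at 24 and 36 hpf, and verify that layers form and rods still differentiate. Before accepting another negative result, she should show by staining that the protein is depleted at 52 hpf.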